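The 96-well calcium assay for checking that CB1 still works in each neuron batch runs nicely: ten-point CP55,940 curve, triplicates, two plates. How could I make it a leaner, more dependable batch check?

I'd cut it to vehicle, three CP55,940 concentrations, an antagonist control, THC and 2-AG on one plate. With four wells each, that takes 28 wells instead of 60 or more.

1. Choose concentrations from your existing curves, near the EC20, EC50 and plateau. Keep the midpoint, because receptor reserve can hide CB1 loss at a saturating dose.
2. Use about 1 µM THC, a partial agonist, and 2-AG near its EC50, since they can reveal losses that even a full CP55,940 curve misses. Evidence for this is mixed, so check that they flag deliberately desensitized neurons sooner.
3. Pair the CP55,940 plateau dose with about 1 µM rimonabant, preincubated for 15 to 20 minutes, and confirm that it blocks the response.
4. Normalize to each well's baseline where possible, and finish with KCl if it isn't already your stimulus, to separate unhealthy neurons from weak CB1 signaling.
5. Set pass limits from ten or more good batches, using the mean plus or minus three standard deviations for the midpoint, plateau, THC and 2-AG responses.
6. Fix culture age, density, dye loading and DMSO concentration, and use inner wells.

Before switching, reanalyze your old plates using only those CP55,940 concentrations, including any poor batches, and check that you reach the same verdicts. If plate differences rival batch differences, split the wells across two plates. Keep the full curve for borderline batches and new reagent lots.

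CP55,940 sticks to plastic, so use single-use DMSO aliquots and dilute freshly into buffer with 0.1% fatty-acid-free BSA. If that changes your buffer, run one full curve to reset the concentrations.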